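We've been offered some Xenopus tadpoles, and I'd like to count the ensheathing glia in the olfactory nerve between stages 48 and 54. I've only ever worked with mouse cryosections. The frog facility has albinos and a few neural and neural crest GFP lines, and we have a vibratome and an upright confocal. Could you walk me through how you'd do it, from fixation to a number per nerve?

I'd count vimentin-positive cells in albinos, since sox10-GFP can label just a few round surface cells and miss most ensheathing glia. Results vary between labs, so check any reporter against vimentin first.

Euthanize in buffered MS-222, stage, and fix heads in 4% PFA overnight at 4°C. Embed in 4% agarose and cut 100 µm horizontal slices, keeping them all in order. Stain for two days in 0.3% Triton for acetylated tubulin and vimentin, using Xenopus-reactive antibodies from different hosts, then overnight with secondaries and DAPI.

Image from epithelium to bulb at 40x in 1 µm steps. Count each nucleus once in Fiji's Cell Counter, excluding red cells, which are nucleated in frogs. Report nuclei of spindle-shaped, vimentin-positive cells around axon bundles as presumptive glia, and tally surface nuclei separately because they include fibroblasts, which can also express vimentin.

Start with six animals per stage, average each animal's two nerves, and record nerve length too.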